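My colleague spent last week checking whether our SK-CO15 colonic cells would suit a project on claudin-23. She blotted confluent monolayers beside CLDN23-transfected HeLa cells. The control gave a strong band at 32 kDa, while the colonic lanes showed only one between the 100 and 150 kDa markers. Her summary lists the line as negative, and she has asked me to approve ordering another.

Scoring samples by alignment with a transfected control is routine, but it assumes that the native protein migrates in the same form. Claudins can remain assembled during SDS-PAGE. Endogenous claudin-23 can run at roughly 130 kDa in T84 colonic cells, so the band she discounted is a serious candidate.

The order should wait. That position is not established across cell lines, and size alone settles nothing. She should silence CLDN23 in SK-CO15 with two independent shRNAs and compare them with a non-silencing control, keeping density and differentiation alike. She should then probe the complete 15 to 250 kDa range and stain matching monolayers.

If both hairpins reduce the upper band and the junctional staining, the line is positive. She can quantify that band and report its mass and preparation conditions, describing it as knockdown-sensitive and consistent with an SDS-stable oligomer. Being about four times the monomer mass does not prove it is a tetramer. If effective silencing leaves it unchanged, it is probably nonspecific.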